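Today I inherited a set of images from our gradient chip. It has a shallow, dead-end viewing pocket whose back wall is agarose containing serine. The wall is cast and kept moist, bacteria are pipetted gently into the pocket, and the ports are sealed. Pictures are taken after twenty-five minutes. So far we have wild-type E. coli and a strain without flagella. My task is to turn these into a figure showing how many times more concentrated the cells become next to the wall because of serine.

I should use swimming cells that do not respond as the baseline at this wall. That means requesting wild type with a buffer wall and a motile Tsr receptor mutant with a serine wall, both imaged at twenty-five minutes.

Although this is a chip, the gel still comes first and nothing sweeps its face. Loading may leave stagnant, cell-free liquid there. Crossing takes about w²/(2D), so an illustrative 50 µm layer costs swimmers seconds, but costs non-swimmers, with D near 0.2 µm²/s, almost two hours. I therefore expect the strain without flagella to show a gap followed by a plateau. Dividing by it would create enormous enrichment even without attraction.

I will measure from the gel face in bands no wider than 10 µm, scale each profile to its distant plateau, and divide the serine response by each swimming control.

The stagnant layer is a proposed explanation, and its width here is unknown. To check, I will load non-swimmers and cell-sized beads against plain agarose and look for an immediate gap in both.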